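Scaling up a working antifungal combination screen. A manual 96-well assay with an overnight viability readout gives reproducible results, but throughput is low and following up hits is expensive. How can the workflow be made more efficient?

Keep the assay that works and reorganise it as a funnel, so that most compounds use only a few wells and only convincing hits reach the expensive tests.

For the primary screen, test each compound at one concentration, commonly 10 to 20 µM, with and without a fixed antifungal concentration around a quarter of the MIC. That fits 80 compounds on a pair of plates, with two columns for controls. Include solvent, antifungal alone, medium blanks and a known active combination, and aim for a Z′ above 0.5. Add a second concentration if missing weaker hits matters.

Reduce handling by preparing batches of ready-to-use compound plates, freezing them sealed, and adding inoculum already mixed with the antifungal using a repeating multichannel. Keep the reservoir mixed because yeast settles quickly. Compare absorbance with your viability readout on a few plates, and drop the reagent if both select the same hits. A fixed plate map and an analysis template often save as much time as faster pipetting.

Retest hits in duplicate as a short dose series with and without the antifungal, including cell-free wells to catch readout interference. Rank by potency and the size of the shift, then remove cytotoxic compounds and choose one or two representatives of each chemical series. Confirm these from fresh material before running checkerboards and a small resistant isolate panel.

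If killing matters, spot 5 µL from resuspended hit wells onto drug-free agar as a cheap first filter, since a low metabolic signal can also mean arrest. For azole combinations against Candida, also spot the checkerboards after 72 hours of exposure, because some strong overnight hits can regrow. Reserve quantitative time-kill work for the best few.

Move to 384-well plates only if you have thousands of compounds and access to a dispenser, as manual loading and evaporation can cost you your reproducibility. For a single large library, a screening facility is often cheaper than buying equipment. Pilot either change with known hits and inactive compounds first.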